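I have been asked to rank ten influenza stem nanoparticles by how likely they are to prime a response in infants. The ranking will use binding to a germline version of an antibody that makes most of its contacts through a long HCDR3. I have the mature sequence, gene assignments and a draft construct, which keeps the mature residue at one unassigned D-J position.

My ranking depends on that residue, which could flatter weak particles. Infants will make their own junctions, so I need the common one. I will search deep repertoires from several unexposed donors for long HCDR3s with the same reverted D-J stretch and spacing, leaving that position as a wildcard. Counting each clonotype once per donor, I will take the most frequent amino acid, even if it is neither mature nor D-encoded and weakens binding. Evidence for this approach is thin, so I will check agreement between donors and retest the leading particles against varied natural junctions.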